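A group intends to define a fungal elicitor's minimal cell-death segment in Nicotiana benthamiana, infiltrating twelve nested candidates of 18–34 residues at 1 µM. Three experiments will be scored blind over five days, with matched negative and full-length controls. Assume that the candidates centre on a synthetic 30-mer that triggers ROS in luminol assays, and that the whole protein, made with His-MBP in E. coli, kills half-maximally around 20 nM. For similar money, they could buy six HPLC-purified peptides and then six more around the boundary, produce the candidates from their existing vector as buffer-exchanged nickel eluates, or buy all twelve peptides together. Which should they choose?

A purchased peptide starts with the advantages of known identity, purity and concentration, and buying in two rounds would place the boundary efficiently. But once infiltrated, a free chain of 18–34 residues enters an apoplast rich in proteases, where it may be trimmed, adsorbed to walls or never adopt its native shape. The 30-mer's ROS response shows that it can be perceived over minutes in a luminol assay. Cell death may require signalling sustained for many hours, and nothing here shows that any free peptide kills.

That makes both purchasing options vulnerable to the same blank result. Twelve negative peptides could mean that the sequence is insufficient or that the material disappeared too quickly. Six would reveal the problem more cheaply, but leave no boundary for the second order.

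The material known to kill came through the His-MBP route. Candidates made that way retain a soluble carrier that blocks one end and may prolong their survival, though protection isn't guaranteed. They also match the full-length control in format. At 1 µM, fifty times its half-maximal concentration, there is room for considerable loss of potency. I can't transfer that margin as confidently to free peptides.

Nickel eluates bring other things into the leaf. Buffer exchange removes imidazole and excess salt, while bacterial contaminants and MBP itself are covered by a matched negative prepared the same way. Some short tails could be clipped in E. coli, but partial clipping is tolerable at that dose. The carrier could also obstruct a nearby residue, so the boundary would describe the segment sufficient as a fusion. Blind scoring across three experiments handles the subjectivity of lesions.

There remains the risk that ROS and death depend on different parts of the protein. No format removes that, but inactive fusions beside an active full-length fusion would give better grounds for looking outside this region than inactive free peptides would.

With costs similar, they should produce the twelve candidates from their existing vector and infiltrate them as buffer-exchanged His-MBP nickel eluates.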